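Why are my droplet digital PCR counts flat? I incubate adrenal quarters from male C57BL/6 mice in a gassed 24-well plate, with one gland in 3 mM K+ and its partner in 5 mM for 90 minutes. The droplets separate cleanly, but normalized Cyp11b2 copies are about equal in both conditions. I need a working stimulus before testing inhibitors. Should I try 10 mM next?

Change to female donors before you change the potassium. Going from 3 to 5 mM for 90 minutes should about double Cyp11b2 transcript in female fragments, whereas male fragments tend to stay at baseline. Counting molecules more precisely cannot recover an induction that never happened. This is easy to miss because living mice of either sex raise aldosterone when fed extra potassium.

Run a drug-free plate using eight-week-old C57BL/6 females. Give them chow containing less than 0.02% potassium the night before, which is part of the working protocol although its necessity is untested. Let the quarters settle at 3 mM, then repeat your paired incubation. Divide each stimulated gland's Cyp11b2-to-reference ratio by its partner's, and look for a value near two. That expectation comes from perifused tissue, so confirm it in your wells before adding inhibitors.

The evidence on males is thin, and a stronger or longer stimulus might work. If your project requires them, explore that with female tissue on the same plate as a positive control, and analyze each sex separately.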